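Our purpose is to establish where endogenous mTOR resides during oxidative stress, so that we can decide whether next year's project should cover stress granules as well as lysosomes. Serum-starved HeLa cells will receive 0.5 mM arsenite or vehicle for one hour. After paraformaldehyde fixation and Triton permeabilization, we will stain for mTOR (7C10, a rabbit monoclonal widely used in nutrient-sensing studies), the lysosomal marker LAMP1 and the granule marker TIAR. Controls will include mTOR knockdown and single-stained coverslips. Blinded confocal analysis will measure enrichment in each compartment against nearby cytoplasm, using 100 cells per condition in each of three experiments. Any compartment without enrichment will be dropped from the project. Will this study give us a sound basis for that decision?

Dropping a compartment makes the negative result decisive, so I need to know whether mTOR could be present without showing enrichment. Would serum starvation empty the lysosomal pool? Recruitment through the Rag GTPases depends mainly on amino acids, which ordinary serum-free medium retains, so that pool should remain visible. Would granules fail to form? An hour of 0.5 mM arsenite reliably induces them in HeLa cells, and TIAR will confirm it.

Could the imaging create false enrichment? Single-stained coverslips reveal bleed-through, knockdown tests specificity, and LAMP1 helps identify lysosomes lying against granules. Those controls seem adequate for interpreting a positive result.

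But would 7C10 see mTOR equally well in both places? A monoclonal recognizes one epitope. On lysosomes, mTOR faces the cytosol, where this antibody detects it well. Within a granule, it would sit in a dense network of protein and RNA, possibly with different partners or a different conformation. Paraformaldehyde crosslinks that network, and Triton removes lipids without undoing the crosslinks. The epitope could therefore be hidden in granules while lysosomes stain brightly.

Would any control expose that failure? Knockdown shows that the visible signal is mTOR, but says nothing about mTOR that never stained. TIAR staining shows that a different epitope on an abundant granule protein is accessible. Three hundred cells per condition would simply measure the same bias precisely. Absence and masking would look identical, yet either would remove granules from next year's work.

As it stands, the study is not a sound basis for dropping stress granules. I cannot say that masking will occur, but I am confident that this design could not recognize it. I would add a knockdown-validated antibody against a distant region of mTOR and, if both antibodies show no granule enrichment, image endogenously tagged fluorescent mTOR under the same stress. Granules should stay in the project unless those independent readouts agree.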